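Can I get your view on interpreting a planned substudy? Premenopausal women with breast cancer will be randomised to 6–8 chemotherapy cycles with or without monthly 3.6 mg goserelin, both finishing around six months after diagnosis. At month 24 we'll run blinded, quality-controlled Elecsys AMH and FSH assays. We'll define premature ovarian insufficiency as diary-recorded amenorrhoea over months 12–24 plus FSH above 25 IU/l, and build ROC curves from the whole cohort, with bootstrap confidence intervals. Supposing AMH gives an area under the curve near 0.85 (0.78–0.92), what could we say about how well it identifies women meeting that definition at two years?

The main question about pooling is whether an ovary sampled at month 24 still feels the goserelin. During treatment, the pituitary is desensitised, gonadotrophin support falls, and AMH can decline somewhat. The last depot is spent after about a month, and the released peptide clears within hours to days. The pituitary recovers over weeks to a few months, while surviving primordial follicles take several months to replenish the growing pool that secretes AMH.

To distort the curve, suppression would have to persist for about 18 months after the last dose, which is implausible. Delayed menses might occasionally reach into the diary window, but would not produce a full year of amenorrhoea with raised FSH. Any follicles preserved by goserelin represent real ovarian function, reflected in both AMH and the reference definition.

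The pituitary could still be experiencing endocrine therapy, if any is prescribed. Tamoxifen can stop bleeding and lower FSH, moving some borderline women across the definition. That merits recording, but does not invalidate accuracy measured against the definition as stated.

An area of 0.85 would therefore show good discrimination in the pooled cohort. A randomly chosen woman meeting the definition would have lower AMH than one who does not about 85% of the time, counting ties as half, with plausible values of 78–92%. This describes concurrent status at two years, without establishing permanent ovarian failure or infertility. It also does not mean that 85% are correctly classified, so clinical use would require a threshold with independently validated sensitivity and specificity.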